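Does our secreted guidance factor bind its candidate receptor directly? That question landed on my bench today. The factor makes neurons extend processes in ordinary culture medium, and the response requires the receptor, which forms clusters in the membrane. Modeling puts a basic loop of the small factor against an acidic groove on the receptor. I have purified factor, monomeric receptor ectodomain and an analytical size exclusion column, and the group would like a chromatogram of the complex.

I should not let activity in medium choose my buffer. Clustered receptors might retain a ligand that one ectodomain barely holds, especially when ions screen the charges and the run dilutes everything. The customary drop to 50 mM NaCl could still give me a false negative. As little as 10 mM can undo this sort of pairing.

My first run will therefore use 5 mM NaCl with 20 mM HEPES at pH 7.2, with both proteins dialyzed into it beforehand. I will combine two moles of factor per mole of ectodomain, chill for five minutes on ice, and make sure nothing precipitates.

Free factor may never emerge until I wash with high salt. That is acceptable, but its absence tells me nothing about binding. I need gels showing it in the receptor fractions, compared with each protein run separately.

Support for 5 mM is narrow, so I will step upward to locate our own cutoff. Because low salt favors accidental contacts, I will also use thermophoresis in the same buffer plus 0.05% Tween 20, asking whether neutralizing the loop weakens binding.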